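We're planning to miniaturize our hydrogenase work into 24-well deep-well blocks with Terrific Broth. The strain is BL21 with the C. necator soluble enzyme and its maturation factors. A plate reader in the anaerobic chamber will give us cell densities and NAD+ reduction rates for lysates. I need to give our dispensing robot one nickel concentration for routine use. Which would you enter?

Hydrogenase activity responds to nickel differently in different labs' systems, and the reason is unknown. Your enzyme needs only 1 µM in M9 autoinduction, where 25–100 µM yields equal or lower activity. The IPTG-induced regulatory enzyme climbs up to 100 µM, on sparse evidence. Neither figure settles rich broth, where 1 µM may fall short.

Have the robot dispense 0, 1, 25, 100 and 500 µM NiCl2 into three wells each. Induce normally, then read final density and activity per milligram. Enter the smallest concentration that achieves full activity with adequate growth.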